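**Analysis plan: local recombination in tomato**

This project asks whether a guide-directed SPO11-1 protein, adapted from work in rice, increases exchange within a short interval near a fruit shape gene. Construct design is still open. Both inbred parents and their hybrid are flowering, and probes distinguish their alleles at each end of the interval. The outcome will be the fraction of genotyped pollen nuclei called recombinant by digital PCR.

Only dCas9-SPO11-1 constructs that restore fertility to a spo11-1 null, relative to dCas9 alone, will enter the comparison. We will retain the introns, because cDNA fusions can fail this test in rice. Tomato may differ, and evidence for stimulation is mixed, so positive lines will be retested through their progeny.

Each run will measure engineered hybrid (T), unmodified hybrid (C) and pooled parental pollen (B). False recombinants, estimated by B, can equal the true signal and flatten T/C. We will therefore also report (T − B)/(C − B), propagating all three counting errors.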